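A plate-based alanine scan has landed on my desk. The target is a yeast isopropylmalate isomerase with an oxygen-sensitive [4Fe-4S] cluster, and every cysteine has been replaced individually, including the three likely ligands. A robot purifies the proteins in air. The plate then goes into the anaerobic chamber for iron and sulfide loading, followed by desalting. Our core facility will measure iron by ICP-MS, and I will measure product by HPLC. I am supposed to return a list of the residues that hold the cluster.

An iron count taken after reconstitution shows what a protein can bind when supplies are abundant, and it can miss how poorly the protein held its cluster beforehand. That is as true for ICP-MS as for absorbance. A site with two of its three cysteines may load almost fully and give something like two-thirds of normal product. If I score only empty, inactive wells as hits, I could miss every ligand.

My most important change is to split each eluate. One portion gets desalted and analyzed immediately, with time in air matched across the plate. The other goes through identical loading and desalting in every well. I will measure protein in both portions and calculate (iron per variant protein) / (iron per wild-type protein) at each stage. A low first value followed by a nearly normal second value marks a candidate.

Next, the plate needs four more constructs, namely the three pairwise doubles of the likely ligands and the triple. I am looking for losses that deepen as cysteines are removed. The triple will go through loading as my provisional cluster-free reference, which matters because ICP-MS also counts iron stuck to the protein surface.

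For HPLC, I will start with equal enzyme amounts and enough replicates to see a 30% drop, and I will plot everything on one scale. A pilot varying time and enzyme will establish the linear range and show whether any variant needs heavier loading. If the model puts a spare cysteine near the site, I will combine its replacement with that of the adjacent ligand and watch for a steep further loss.

Finally, I need folding checks on the multiple variants, plus sulfide analysis and EPR to identify the cluster. My expectation rests on very few proteins, so the paired samples must show whether it applies here. I will make no claim about function in living yeast.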